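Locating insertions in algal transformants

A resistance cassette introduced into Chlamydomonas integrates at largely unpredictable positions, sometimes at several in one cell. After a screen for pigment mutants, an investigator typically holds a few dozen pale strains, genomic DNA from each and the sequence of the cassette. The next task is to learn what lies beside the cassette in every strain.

Conventional PCR requires two known ends. A degenerate walking primer can supply the missing one, but if it binds in every cycle, it also amplifies unrelated DNA. The remedy is to copy the flank linearly and then give the walker only a brief opportunity.

1. Design an outward cassette primer with 26–32 matching bases, melting near 65°C or above. Add a 5' tail of about 19 bases.
2. Build at least four walkers from that tail, ten degenerate bases and a 3' six-base palindrome, favoring GC-rich ones. Use each separately.
3. Mix 30–40 ng DNA, 0.2 µM cassette primer and 0.3–0.5 µM walker. Choose Taq, since proofreading may erode the palindrome. Prepare controls containing each primer alone.
4. Run about 20 cycles annealing and extending at 72°C, followed by one to three annealing at 55–65°C, and never more than five.
5. Dilute every reaction 20- to 30-fold into 0.4 µM tail primer. Run 23–29 two-step cycles at 70–72°C.
6. Clone the bands, whose identical tails prevent direct sequencing with the tail primer. Confirm that cassette sequence extends beyond the primer into the flank.

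When only the primer pair yields discrete bands, expect them to be junctions. Faint control smears are normal. Counting possible walker sites predicts far more background because it ignores inefficient priming. For T target ends, L linear cycles, N amplifiable site pairs and priming probability p, junctions scale roughly as T × L × p and background as N × p². Even if N is a hundred times T × L, junctions prevail once p is well below 1%. Reamplification roughly preserves the ratio.

The permissive cycle count is thus the chief adjustment, and should be lowered whenever the walker alone gives bands or heavy smears. Bands from the cassette primer alone suggest inverted copies or mispriming. If known insertions disappear, lower the linear-phase annealing temperature. Use nesting only for persistent background.

Evidence is confined to one maize transposon family, the mechanism is inferred, and recovery may be incomplete. Single-copy inserts may give more background, so repeat the controls for each new template.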